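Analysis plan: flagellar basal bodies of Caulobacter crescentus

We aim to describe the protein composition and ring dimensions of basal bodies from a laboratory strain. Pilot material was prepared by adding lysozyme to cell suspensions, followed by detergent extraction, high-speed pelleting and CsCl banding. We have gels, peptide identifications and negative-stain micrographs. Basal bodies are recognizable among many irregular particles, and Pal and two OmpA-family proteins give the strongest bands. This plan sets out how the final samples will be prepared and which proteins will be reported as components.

A quick reading of the pilot would count the strongest bands as basal-body components. All three can bind peptidoglycan, however, and may be riding on wall fragments that escaped digestion in intact cells. Such particles could band with the target, so we will digest the wall after extraction has exposed it.

1. Washed cells will be lysed for 45 minutes on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% dodecyl maltoside (DDM), nuclease and protease inhibitors.
2. Lysate will be clarified (10,000 × g, 25 minutes, 4 °C) and the supernatant centrifuged (about 140,000 × g, 40 minutes, 12 °C).
3. In the decisive step, the pellet will be resuspended in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme, and held at 37 °C for 15 minutes.
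4. A second, identical high-speed spin will separate basal bodies from released proteins.
5. That pellet will be taken up in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, brought to 30% (w/v) CsCl, and banded in a small swinging-bucket rotor (about 215,000 × g, 17 hours).
6. Fractions will be diluted in buffer containing 500 mM NaCl and 0.5% DDM, pelleted and resuspended for SDS-PAGE, mass spectrometry and negative staining.

The benefit of late digestion has only qualitative support from another species, so half of the harvest will follow the pilot protocol for comparison. If wall-binding proteins persist, we will revisit digestion before adding a gradient. If basal bodies deteriorate, we will digest longer at a lower temperature.

We will report proteins that still track with the particles, using a fliF deletion as the negative control. Ring architecture will be checked in a second detergent, and the report will note that loosely bound inner-membrane partners may be missing.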